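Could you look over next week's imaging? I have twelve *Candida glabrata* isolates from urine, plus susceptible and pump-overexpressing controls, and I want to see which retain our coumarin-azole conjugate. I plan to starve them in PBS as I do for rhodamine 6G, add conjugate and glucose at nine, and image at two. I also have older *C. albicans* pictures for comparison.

The starvation step is what catches my eye. In *C. albicans*, this kind of conjugate needs rich medium to distinguish susceptible from high-efflux cells. Buffer leaves both dark, and glucose does not rescue labeling. A need for growth is the likely reason, but the evidence is slim, so check your species first.

Dilute overnight cultures of both controls 1:50 in YPAD and shake for two hours at 30 °C. Split each among PBS, PBS with 2% glucose, and YPAD. Give them 1 µM conjugate for two hours, wash and image. Proceed with the medium that lights up only the susceptible control, which I expect to be YPAD.

Also shorten that five-hour exposure. Your conjugate is a working drug and can accelerate its own uptake, probably by making membranes leaky. Sample every half hour, alongside a weaker enantiomer if available, and choose a time before their signals part.

Compare background-corrected intensities within *C. glabrata* only, as species differ at baseline. Establish efflux with rhodamine and resistance with minimum inhibitory concentrations.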